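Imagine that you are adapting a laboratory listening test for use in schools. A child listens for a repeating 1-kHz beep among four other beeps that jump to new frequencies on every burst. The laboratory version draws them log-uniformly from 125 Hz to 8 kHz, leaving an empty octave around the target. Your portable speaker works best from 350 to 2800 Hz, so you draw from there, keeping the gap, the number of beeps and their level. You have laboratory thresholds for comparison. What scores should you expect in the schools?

You might count the available octaves, five before and two afterward, and calculate 10 log10(5/2), about 4 dB. But that accounts only for energy. When a few tones scatter widely, a repeating target can be easy to hear as its own sound. Gather them into three octaves around it and that ease may vanish, even with the gap intact. Masking can become as strong as if you had put tones inside the gap.

So do exactly that as a pilot. Place four tones within a third of an octave of the target, keep their level and timing, and take the threshold as your first forecast. If you must program the staircase sooner, allow for a rise of about 20 dB.

That number is rough, and children may differ, so interleave the two versions in the same children and subtract each child's quiet threshold. Those who found the laboratory version easy have the most to lose, while those who already struggled may hardly move. Scores may thus become both worse and more alike, and the portable test will need its own norms.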